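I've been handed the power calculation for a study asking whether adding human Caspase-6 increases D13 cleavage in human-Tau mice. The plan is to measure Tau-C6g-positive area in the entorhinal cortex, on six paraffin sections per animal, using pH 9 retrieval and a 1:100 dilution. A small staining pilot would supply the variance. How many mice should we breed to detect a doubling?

The calculation assumes that the measured area belongs to the fragment we care about, yet nothing in the measurement identifies it. If a detector also responds to something else, doubling the true target won't double the reading. More animals reduce the noise and leave that bias intact.

Here the extra contribution could be the whole reading. With this protocol, Tau-C6g stains wild-type mouse brain despite the absence of its epitope, through a target nobody has identified. I might be powering a study of that target, then reading a tie as no effect of Caspase-6, or a difference as cleavage.

I won't base a number on staining that can't establish the cut. The pilot should be a denaturing blot of frozen cortex from double-transgenic, Tau-only and wild-type mice, at 20 µg a lane. The standard will be recombinant human Tau, 200 ng, treated with 330 ng of Caspase-6 at 37°C for one and four hours. I'll also digest 100 µg of heat-cleared, acetone-precipitated lysate containing human Tau, because the antibody can miss the brain-derived fragment.

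If we get a Tau-sized band that is absent from wild-type brain and undigested Tau, I'll size the cohort from its variation between mice. If we don't, particularly with a blank brain digest, I'll mark the pilot inconclusive and hold off breeding.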